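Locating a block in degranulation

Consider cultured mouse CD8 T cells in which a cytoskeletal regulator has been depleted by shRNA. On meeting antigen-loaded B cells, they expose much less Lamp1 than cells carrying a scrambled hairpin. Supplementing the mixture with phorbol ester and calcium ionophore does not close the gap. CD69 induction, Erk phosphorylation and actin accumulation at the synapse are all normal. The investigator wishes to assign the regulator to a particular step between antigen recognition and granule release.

Three candidates remain: adhesion, granule delivery and fusion. Pharmacological stimulation substitutes for receptor signalling and readily induces CD69, but by itself often releases few granules. A full response requires integrin-mediated contact, which can fail while Erk and synaptic actin appear normal. Contact is therefore examined first.

1. Stain for Lamp1 after 90 minutes with no stimulus, drugs, targets, or both. Calculate the target-dependent component as (both) − (drugs alone). Its selective loss suggests defective contact.

2. Combine differently labelled effectors and targets 1:1, centrifuge at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Express double-positive events as a fraction of all T cell events.

3. Stimulate with peptide-MHC beads, with or without ICAM-1 on the same bead. An absent ICAM-1 boost implicates the LFA-1 pathway and calls for separate measurements of ligand binding and pulling.

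The granule machinery becomes the priority when these functions are intact. This reasoning rests mainly on mouse cultures, and findings vary between laboratories, so the size of the drugs-only response should be established for each system.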